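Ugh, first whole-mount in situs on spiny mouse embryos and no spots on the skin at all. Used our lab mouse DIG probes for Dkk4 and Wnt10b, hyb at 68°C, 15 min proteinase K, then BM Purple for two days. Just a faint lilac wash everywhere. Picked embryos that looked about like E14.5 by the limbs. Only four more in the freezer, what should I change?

My best bet is that 68°C is too stringent for mouse probes on Acomys RNA, though digestion and staging could each give the same blank. Keep your four frozen while you run E13.5 to E14.5 lab mouse embryos with the same reagents, comparing 5 and 15 minutes of proteinase K.

- If both give spots, suspect probe mismatch. Align your inserts against the Acomys genome and ideally make matched probes of 600 to 1,000 bases from cDNA or synthetic templates. Otherwise, hybridise and wash at 60 to 63°C.
- If only the short digest works, you stripped the epidermis, where both genes are expressed. Use about 5 minutes at 10 µg/ml at room temperature, then refix in 4% PFA with 0.2% glutaraldehyde.
- If neither works, check the probes on a gel, confirm they're antisense, and replace the antibody and substrate.

Also check the stage, because spiny mice develop much more slowly and matching limbs doesn't guarantee matching skin. Section one of the failed embryos and look for intact epidermis and placode thickenings. Whisker follicles with uniformly thin flank epidermis suggest you need older embryos.

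Then halve one embryo along the midline and try Dkk4 on one side and Acomys Shh on the other. Keep the whisker pads on, since they develop earlier and give you a built-in positive control.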